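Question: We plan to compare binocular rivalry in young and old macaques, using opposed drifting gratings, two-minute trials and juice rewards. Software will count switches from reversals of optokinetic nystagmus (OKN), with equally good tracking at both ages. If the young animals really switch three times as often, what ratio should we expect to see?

Best answer: You are asking one fallible counter to work at very different event frequencies. Spurious events arriving at a steady pace weigh most where real ones are rare, while missing a fixed share removes most where they are common. Your old animals could thus gain switches while the young lose them, giving a ratio below three.

In people, OKN rates tend to run high for slow switchers and low for fast ones, even at correlations near 0.9 with reference counts, probably for this reason. The evidence is thin, and for macaques it is only a suspicion.

To check, show both groups physical motion reversals at slow and fast rates, and regress detected on true rate. The slope estimates the detected fraction, h, and the intercept the false detections per minute, f. If the groups share these, report (young − f)/(old − f) beside the raw ratio. Otherwise, correct each separately as (measured − f)/h.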